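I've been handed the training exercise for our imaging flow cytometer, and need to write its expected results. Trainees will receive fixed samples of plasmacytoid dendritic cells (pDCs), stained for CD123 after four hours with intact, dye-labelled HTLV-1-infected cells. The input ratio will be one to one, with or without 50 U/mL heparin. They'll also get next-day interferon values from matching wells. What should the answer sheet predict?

HTLV-1 attaches to heparan sulfate, so it's tempting to write that everything falls. But I'd be applying a rule about loose particles to ones stored in an adhesive layer. A soluble mimic may have little access to those, and if it's long enough to bind in several places it may recruit cells to the layer.

In these samples the layer is viral biofilm, and heparin probably helps pDCs stick to it. With inhibition on the answer sheet, trainees who gated correctly would think they had failed.

I'll predict that heparin gives more conjugates and more interferon with intact infected cells. I won't give a fold change, since the evidence supports only a direction, and I'll run the batch myself first. Trainees should collect about 8,000 events, inspect the images, and divide conjugates by conjugates plus single cells of both types. The sheet will also say that transmission isn't expected to change detectably, and has to be measured in a separate assay with reporter T cells.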